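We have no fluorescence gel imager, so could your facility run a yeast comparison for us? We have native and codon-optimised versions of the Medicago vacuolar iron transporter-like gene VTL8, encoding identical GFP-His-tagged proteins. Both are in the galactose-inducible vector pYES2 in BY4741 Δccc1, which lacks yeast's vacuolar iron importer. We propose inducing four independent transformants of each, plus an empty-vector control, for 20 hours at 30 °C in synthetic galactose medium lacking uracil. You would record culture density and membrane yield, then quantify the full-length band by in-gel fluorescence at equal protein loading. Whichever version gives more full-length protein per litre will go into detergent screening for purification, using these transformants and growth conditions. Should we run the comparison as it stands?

I need the strain to express both constructs, the measurement to rank them fairly, and that ranking to hold for the material going into detergent screening.

BY4741 is a uracil auxotroph that can be induced with galactose, so the vector and medium fit. The ccc1 deletion makes me pause, since it sensitises cells to high iron, and an active VTL8 could affect growth. But no iron challenge is proposed, and any growth difference will show in culture density and membrane yield. This is also the production strain, so its effects belong in the comparison.

The proteins are identical, so fluorescence per folded molecule should match. The gel separates full-length fusion from free GFP and fragments, and the empty vector identifies background bands. GFP has to stay folded, but mild sample preparation is already part of the method. Equal loading gives only abundance per milligram of membrane protein, yet multiplying by membrane protein recovered per litre gives the quantity they want. Four transformants each should show whether a useful difference exceeds clonal variation.

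Could the ranking reverse at another temperature or induction time? Possibly, but they will carry forward these same transformants and conditions, so nothing is being extrapolated. Fluorescent GFP also doesn't prove that the transporter is well folded or extractable. However, they are only choosing a source of full-length protein, and extraction is what the detergent screen will test next.

The measurement matches the decision, and none of these concerns calls for a change. We should run the comparison as it stands.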